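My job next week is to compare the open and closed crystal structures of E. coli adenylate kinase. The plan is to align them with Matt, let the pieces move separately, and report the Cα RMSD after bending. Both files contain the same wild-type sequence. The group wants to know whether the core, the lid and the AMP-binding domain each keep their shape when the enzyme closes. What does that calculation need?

Bent RMSD gives me a moment's pause. When Matt or FlexProt is used to sort distantly related domains from decoys, moving fragments separately makes the decoys fit much better too, and the bent value discriminates worse than one rigid fit of the same matches.

But I have one protein in two conformations. There is no relationship to prove and no decoy to reject. A single superposition would mix the swing of the domains with changes inside them, and the group is asking only about the latter. Removing the swing is exactly what I want.

Here is the order of work.

1. I'll choose one chain from each file and keep the residues whose Cα atoms are modeled in both.
2. I'll run Matt with bending allowed and confirm that each residue is paired with itself, correcting any shifts from the sequence.
3. I'll record the bent RMSD and the number of pairs, noting any stretches left unmatched.
4. I'll compare the fragment boundaries with the domain boundaries. A bend inside a domain could absorb a real change of shape, so for the domain values I'll move each domain as one piece, including any shared residues Matt left out.
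5. For each separately fitted domain, I'll calculate RMSD = √(Σd²/n), where d is the distance between corresponding Cα atoms and n is the number of pairs.
6. I'll plot d along the sequence to tell a single shifted loop from deformation spread through a domain.

A small value will mean that the domain travels nearly as a solid body, and peaks in the plot will show where it gives. I'm going ahead with the flexible comparison and reporting the bent RMSD alongside the three domain values.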